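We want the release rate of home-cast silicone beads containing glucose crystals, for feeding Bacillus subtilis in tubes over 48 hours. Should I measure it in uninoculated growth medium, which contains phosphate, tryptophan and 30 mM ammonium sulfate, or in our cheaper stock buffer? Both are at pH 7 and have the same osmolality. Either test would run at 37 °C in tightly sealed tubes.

Evaporation is the usual concern over two days, but your seals take care of it. The real difference is that one option replaces the working liquid with an imitation. That assumes the material responds only to the properties you've equalised, although anything dissolved may get in and change its output. Your medium brings 60 mM ammonium to the beads. If they respond to it, the buffer is likely to promise more glucose than your cultures get.

I suspect this because standard commercial plates of glucose in silicone lose about half their measurable delivery from roughly 20 mM ammonium upward, possibly through a reaction with ammonia. A high-release silicone barely responds, so your own casting could go either way.

Choose the uninoculated medium. Assay three separate tubes per time point across the 48 hours, and fit glucose mass against time with a free intercept for the burst. If you'd like to use buffer for later batches, run it alongside once, and switch only if both slope and intercept agree.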